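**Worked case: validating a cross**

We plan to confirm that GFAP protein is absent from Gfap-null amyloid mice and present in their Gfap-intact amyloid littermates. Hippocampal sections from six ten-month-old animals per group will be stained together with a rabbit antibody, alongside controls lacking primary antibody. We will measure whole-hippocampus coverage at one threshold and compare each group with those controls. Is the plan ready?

Background from endogenous mouse immunoglobulin is a familiar concern, but the rabbit primary avoids the anti-mouse secondary that causes it.

The plan does reduce patchy tissue to a single figure, within which local gains and losses can offset one another. Astrocytes may accumulate GFAP beside plaques and lose it farther away, so a gliotic hippocampus can score below wildtype. Not every laboratory finds this, and studies grading gliosis should check by reporting total and size-filtered cluster coverage in each subregion.

Such redistribution may well occur in the intact littermates. The question here, however, is only whether the protein is present. Stained area counts wherever it lies, and a true null has no GFAP to redistribute.

Run the plan as written. Calculate total coverage per mouse, expecting background values in the nulls and clear staining in their littermates.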